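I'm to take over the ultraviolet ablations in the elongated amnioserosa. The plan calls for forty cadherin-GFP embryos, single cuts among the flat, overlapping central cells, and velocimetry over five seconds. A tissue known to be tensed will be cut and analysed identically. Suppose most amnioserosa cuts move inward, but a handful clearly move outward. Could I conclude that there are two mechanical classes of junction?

A sign error in the software is the first thought, but the tensed control would expose it. The weaker link is my assumption that all forty embryos get the same injury. If a probe sometimes catches an invisible neighbour of its target, identical targets can give two kinds of response.

Here that neighbour would be a nucleus, since these often spread under junctions. Nuclear hits correlate with outward movement in this tissue, by no established mechanism. My second class might be imaginary, and with cadherin alone I could only call those cuts unexplained and possibly artefactual.

To say more, I must rule out nuclear hits. I'll add histone-RFP, take stacks just before and after firing, and deliberately place some cuts over nuclei and others clear of them, using pilot damage to set the margin. I'll score hits with direction hidden, then tabulate one against the other. If outward cases occur only with hits, I have no evidence for a second class. If they persist with nuclei spared, I can consider local tension.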